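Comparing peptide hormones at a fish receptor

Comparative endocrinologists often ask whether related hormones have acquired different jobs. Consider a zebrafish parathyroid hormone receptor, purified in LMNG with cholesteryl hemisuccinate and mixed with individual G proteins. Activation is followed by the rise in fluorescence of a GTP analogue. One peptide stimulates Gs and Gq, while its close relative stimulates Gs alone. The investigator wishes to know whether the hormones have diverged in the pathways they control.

Most workers would first raise the concentration of the second peptide and prepare another batch of receptor. These steps address occupancy and reproducibility, but they leave the receptor in detergent. A micelle can deprive a GPCR of one response to one ligand while preserving the rest, and a cholesterol derivative offers no guarantee against this. Such a loss could recur in every batch.

The informative experiment changes the surroundings. Part of the original preparation is placed in lipid, for which 12% DMPC:CHAPSO bicelles at 2.8:1 are a reasonable starting point. Each G protein is then assayed without hormone and with saturating amounts of each peptide, at a temperature the receptor tolerates comfortably. Detergent samples run alongside, and every response is judged against the hormone-free value in its own medium.

If the second peptide activates Gq in lipid, the original absence cannot establish divergence. If Gq remains silent, and IP1 and cAMP measurements in cells agree, hormone-specific coupling is supported. The detergent effect is not established across receptor families, which is why each case needs this direct test.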